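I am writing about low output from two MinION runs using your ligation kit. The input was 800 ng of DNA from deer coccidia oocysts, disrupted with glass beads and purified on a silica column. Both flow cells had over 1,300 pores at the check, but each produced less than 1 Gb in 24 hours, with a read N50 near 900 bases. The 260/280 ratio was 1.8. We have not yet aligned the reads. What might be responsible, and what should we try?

The likeliest cause is DNA sheared by bead beating, with too little adapted library reaching the pores. Your flow cells were healthy, so check the pore activity plots in MinKNOW to separate these possibilities.

1. If many pores were available but few were sequencing, the library was underloaded or poorly ligated. Short fragments present many more ends per nanogram and are lost with Long Fragment Buffer. Confirm the input by Qubit, since absorbance can overestimate it, use Short Fragment Buffer, and calculate input and loading in fmol for your kit version. At 1 kb, 100 fmol is about 65 ng.
2. If pores became unavailable within hours, suspect carryover of faecal material, polysaccharide or column salts, which 260/280 does not exclude. Look for a 260/230 of 2.0 to 2.2 and add a magnetic bead cleanup. A flow cell wash and reload may recover blocked pores.

For longer reads, bleach and thoroughly wash the oocysts, then vortex with beads in 10 to 15 second bursts, stopping once most are broken. Follow with proteinase K and a gentle high molecular weight extraction, and check fragment size before library preparation. Freeze-thaw cycles are an alternative.

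Classify your existing reads before using another flow cell, as a mostly bacterial result would make purification the priority. If the DNA remains short, Illumina will serve you better.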